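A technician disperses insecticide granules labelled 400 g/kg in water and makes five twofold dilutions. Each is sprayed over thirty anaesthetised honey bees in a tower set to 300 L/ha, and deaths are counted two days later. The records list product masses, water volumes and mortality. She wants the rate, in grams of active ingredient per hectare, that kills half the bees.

Mixing m grams of product containing C g/kg into V litres gives mC/(1000V) g/L. Depositing D L/ha therefore delivers mCD/(1000V) g/ha. With everything else exact, true rate ÷ nominal rate = true content ÷ labelled content.

Every dilution inherits this ratio, so the curve looks normal while its midpoint is wrong. Limited evidence suggests errors can reach a quarter or more either way. She should therefore measure C chromatographically, analyse each loaded solution, weigh the deposits, and fit mortality against measured concentration (g/L) × measured deposit (L/ha).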